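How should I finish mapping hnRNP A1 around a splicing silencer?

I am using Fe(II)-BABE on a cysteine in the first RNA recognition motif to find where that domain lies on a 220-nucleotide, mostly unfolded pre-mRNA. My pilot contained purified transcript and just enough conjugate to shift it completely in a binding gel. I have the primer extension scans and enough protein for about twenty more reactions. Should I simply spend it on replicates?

Spend some on reactions containing dilute nuclear extract first. People leave extract out because it scavenges radicals, but hnRNP A1 can settle all over an uncoated transcript, and the resulting cuts obscure the preferred site. Extract can improve contrast, probably because other RNA-binding proteins compete for the poorer sites.

Make 33 µL reactions with 0.1 µM RNA, 9% splicing-competent nuclear extract, 1 mM ATP and 20 mM creatine phosphate. Your gel-shift dose may no longer suffice, so test 0.9 and 1.2 µM conjugate. Allow 30–45 minutes at 30°C, cool, and give the samples 10 minutes on ice with 5 mM fresh ascorbic acid and 0.025% peroxide. Reticulocyte lysate will not do, because its catalase consumes the peroxide.

After normalizing to unchanging background bands, divide by a lane with mock-conjugated cysteine-free protein in the same extract. A twofold or greater increase is a strong cut.

The benefit is documented only qualitatively, for one protein-RNA pair. Include matched tubes without extract, then use your remaining protein to replicate the better condition.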